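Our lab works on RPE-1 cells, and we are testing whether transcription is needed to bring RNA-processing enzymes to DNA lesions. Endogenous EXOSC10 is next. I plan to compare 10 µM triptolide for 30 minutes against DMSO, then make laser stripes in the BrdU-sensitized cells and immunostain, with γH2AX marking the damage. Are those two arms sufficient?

What catches my attention is that your control receives only DMSO. In those cells EXOSC10 will probably remain packed in nucleoli, making stripes difficult to detect. Both arms could then look blank even if triptolide has a real effect.

Make the control vehicle plus 40 nM actinomycin D, started one hour before irradiation, and give the triptolide arm equivalent nucleolar release. A transcription inhibitor may seem odd in this control, but such a small dose acts chiefly on RNA polymerase I, letting EXOSC10 enter the nucleoplasm while polymerase II keeps working. At 8 µM, actinomycin D would hit polymerase II as well and impair recruitment, ruining the comparison.

The improvement is known only qualitatively, from HeLa, so find the smallest dose that shifts EXOSC10 out of nucleoli in unirradiated RPE-1 cells. Use ethynyl uridine to make sure nucleoplasmic RNA synthesis persists, and see whether the drug alone raises γH2AX. Retain a DMSO-only irradiated dish as a reference. Fix after 30 minutes and compare the proportion of γH2AX stripes showing EXOSC10.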